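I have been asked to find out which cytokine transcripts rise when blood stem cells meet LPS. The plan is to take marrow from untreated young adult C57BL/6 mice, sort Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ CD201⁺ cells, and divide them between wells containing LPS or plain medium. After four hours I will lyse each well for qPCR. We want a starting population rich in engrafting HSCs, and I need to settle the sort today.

LPS, four hours and CD201 together make me pause. When a mouse is injected with LPS, CD201 is markedly lower in its marrow HSC gate four hours later. Requiring the marker then makes HSCs look depleted even where the conventional count is unchanged. For that job I would count without CD201 and describe its expression separately.

But what will my cells have experienced when they reach the sorter? The donors are untreated, and LPS first appears in the wells. Selection is over before the stimulus can change anything. Nor will I gate again afterward, because each well goes whole into lysis buffer. Even if CD201 fell in culture, that could not exclude a cell from my measurement.

So the ordinary reason for using it applies: CD201⁺ cells from unchallenged marrow engraft better. The sort favours lymphoid-biased HSCs and discards myeloid-biased ones, so I will name the population precisely in the methods. Both conditions start from the same pool.

I will book the sorter and keep the CD201⁺ gate as planned.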